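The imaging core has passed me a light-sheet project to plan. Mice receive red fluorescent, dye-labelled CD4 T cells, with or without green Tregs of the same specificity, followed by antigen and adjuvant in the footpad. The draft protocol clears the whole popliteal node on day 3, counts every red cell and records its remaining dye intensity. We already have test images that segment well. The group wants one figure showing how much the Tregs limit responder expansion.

Imaging the entire node sounds complete, but the microscope misses emigrants just as a cytometer does. Control responders leave after dividing. If the Tregs keep theirs in place, I could see more red cells, and dimmer dye, in the very animals whose response is weaker.

What this needs most is more days and more organs. Adjuvant may shift the timing, so I will run a responder-only pilot, then choose consecutive harvests around days 3 to 5, with four mice per arm daily. From each imaged mouse I will also dissociate the spleen, footpad and a non-draining node for bead-based counts and dye profiles, excluding green cells. Parallel draining nodes can supply resolved dye peaks and Annexin V staining.

A crowded node paired with a sparse spleen and footpad would point to retention. I will claim reduced proliferation if dilution and counts fall across sites without extra death. Still images cannot prove that cells were held back, and support for that idea is indirect, so I will propose repeating both arms with exit blocked by FTY720.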